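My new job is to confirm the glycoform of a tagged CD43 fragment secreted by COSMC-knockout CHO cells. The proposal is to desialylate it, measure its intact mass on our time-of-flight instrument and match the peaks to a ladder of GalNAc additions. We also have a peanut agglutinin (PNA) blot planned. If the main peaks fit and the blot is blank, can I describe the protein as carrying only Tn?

A ladder built from GalNAc alone can only return Tn assignments, and a blot tells me nothing below its detection limit. That matters because minor glycopeptides assigned as core 1 turn up on MUC1 from COSMC-knockout HEK293 cells engineered for core 3, seemingly unnoticed by PNA ELISA. Not all labs get the same result, and it isn't established for CD43 or CHO cells, so I need to examine this preparation directly.

I can add hexose-containing compositions to the ladder, but intact mass won't show where a hexose sits. The deciding step is therefore a digest analyzed by LC-MS/MS with electron-transfer fragmentation. I'll allow Hex1HexNAc1 at 365.1322 Da and HexNAc at 203.0794 Da as variable modifications of serine and threonine, and call core 1 only where the fragments put the whole disaccharide on one residue.

Should the project require no core 1, knocking out the synthase C1GALT1 and verifying that product by MS is a workable route. I'll reserve an aliquot for digestion and write the description from those spectra.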